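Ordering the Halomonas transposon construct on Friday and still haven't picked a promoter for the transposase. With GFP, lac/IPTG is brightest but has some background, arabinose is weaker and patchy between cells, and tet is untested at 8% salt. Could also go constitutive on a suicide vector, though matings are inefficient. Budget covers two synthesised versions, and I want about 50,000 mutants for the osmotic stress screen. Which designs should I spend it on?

I'd order one lac-inducible version and one constitutive suicide version, since they fail for different reasons. Start with hyperactive Himar1 C9 (Q131R plus E137K) in both.

1. Make lac/IPTG the main design, on a curable replicating vector, so that a few transconjugants can supply the whole library. Include lacIq and a modest ribosome binding site to limit background, and keep the transposase outside the transposon. Add counterselection, but test it first, because sacB often performs poorly in salt. Freeze clones early, then induce several independent cultures with 0.1 to 1 mM IPTG for a few generations before curing. Leaky C9 may destabilise the vector in some hosts, so pilot the full expansion under selection beside empty vector. If clones fail or decline, revert position 131 by PCR to get the milder E137K enzyme, and reduce translation further.

2. Make the backup a constitutive transposase on an R6K/oriT vector, delivered from a DAP-dependent pir donor. Nearly every insertion is independent, and there's no curing. Try mating at 2 to 3% salt so both partners cope. If you can reach 2,000 colonies per filter, 25 filters gives your library, and I'd then prefer this route.

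Skip arabinose, since patchy induction would reduce your yield. Tet only deserves lac's place if a GFP test at 8% salt before Friday shows lower background and good induction. Flank the promoter with unique restriction sites so you can swap it cheaply later.

Map about 20 insertions before scaling up, and build the library at a comfortable, moderate salinity, or you'll lose the salt-sensitive mutants before screening.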